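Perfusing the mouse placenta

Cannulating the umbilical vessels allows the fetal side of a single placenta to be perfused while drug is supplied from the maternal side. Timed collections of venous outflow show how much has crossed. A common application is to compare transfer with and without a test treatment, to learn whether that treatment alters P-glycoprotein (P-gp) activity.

The choice of substrate largely decides whether this experiment can work. Perfusion preserves both syncytiotrophoblast layers and the connexin26 channels joining their cytoplasms. P-gp occupies the apical membrane of the fetal-side layer, so a molecule travelling through the channels skips the membrane that the pump guards. In a simple model, the pump's effect is scaled by 1/(1 + 2Pgj/Pdiff), where Pgj is junctional permeability and Pdiff is passive membrane permeability. This probably explains why digoxin, so sensitive in brain, barely registers placental P-gp.

Select a substrate with high passive permeability and a minimal projection diameter above about 1.4 nm. Paclitaxel, at 1.6 nm, is the default, whereas digoxin measures 1.3 nm. Do not judge by molecular weight.

Perfuse until outflow concentrations stabilise. Dialyse the fluid from each side to equilibrium, and multiply each concentration by its unbound fraction before forming ratios, because paclitaxel binds protein extensively.

The size rule is provisional, and effect sizes in intact animals need not match those in perfusion. Establish the preparation's response with knockout placentas or a known inhibitor first.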